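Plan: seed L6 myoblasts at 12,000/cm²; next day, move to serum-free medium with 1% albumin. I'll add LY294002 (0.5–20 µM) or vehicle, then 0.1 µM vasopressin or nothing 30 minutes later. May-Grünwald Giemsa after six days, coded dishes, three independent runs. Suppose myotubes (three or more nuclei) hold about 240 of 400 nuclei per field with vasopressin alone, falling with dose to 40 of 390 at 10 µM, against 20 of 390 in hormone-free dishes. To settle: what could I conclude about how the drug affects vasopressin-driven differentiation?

The readout is the fusion index, the share of nuclei inside myotubes. Vasopressin alone gives 240/400, or 60%. Hormone-free dishes give 20/390, about 5%, and vasopressin with 10 µM LY294002 gives 40/390, about 10%. The hormone therefore adds roughly 55 percentage points, of which only about 5 survive the drug.

Could the drug simply be leaving too few cells to fuse? PI3K supports survival, six days without serum is a long time, and sparse myoblasts fuse poorly because they seldom touch. For that to explain the result, the treated dishes would have to be substantially depleted. They hold 390 nuclei per field against 400, a difference of about 2.5%, while nuclei in myotubes fall sixfold. Nor have the myotubes just detached, since losing 200 nuclei that way would show in the total. Instead, nuclei outside myotubes rise from 160 to 350. The cells are still there, at a density that supports good fusion, and have stayed unfused. Cell loss does not explain the effect at 10 µM.

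The vehicle dishes account for the solvent, coding protects the counts from scoring bias, and the graded response ties the effect to the drug. I will calculate the index for each dose within each run, then report the mean and spread with the three runs as the replicates.

If the runs agree, I can conclude that LY294002 inhibits vasopressin-driven differentiation of L6 cells, measured as myotube formation, in a dose-dependent way, as expected if the response needs PI3K signalling. At 10 µM it removes about 90% of the hormone-induced fusion without appreciably reducing cell number.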